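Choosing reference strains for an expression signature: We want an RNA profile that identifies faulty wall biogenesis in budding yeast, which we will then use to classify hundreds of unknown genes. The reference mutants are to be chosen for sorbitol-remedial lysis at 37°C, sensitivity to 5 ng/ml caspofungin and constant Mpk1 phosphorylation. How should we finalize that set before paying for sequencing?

The weak point is the reference set. Your criteria select cells with stressed walls, whatever the source of the stress. Any wrongly labeled reference will shape the signature and can pass its error on to the genes you classify.

Diploid S288c lacking RGC1 and RGC2 would meet every criterion, yet its phenotypes are caused by glycerol that it fails to export properly through Fps1. It also lyses more slowly than wild type in Zymolyase. How many other mutants share this cause is an open question, so examine each candidate as follows.

1. Grow it to log phase in YPD without stress, and measure intracellular glycerol normalized to A600. Run wild type as the baseline and fps1Δ as the positive control. This is the measurement that matters most for sorting the set.

2. Wash cells from a 30°C culture and bring them to about A600 0.7 in water. Add Zymolyase 20T to 150 µg/ml and track A600 against wild type and samples without enzyme. Record the outcome as digestibility, since it does not measure strength.

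3. Where glycerol is several times normal, delete both GPD1 and GPD2, removing both copies of each in a diploid. A single gene deletion does not suppress lysis in the rgc1Δ rgc2Δ strain. Repeat the lysis, caspofungin and Mpk1 tests.

4. Make the same deletions in an established wall mutant. If it also recovers, suppression cannot distinguish the two classes. If only the high-glycerol candidate recovers, the evidence points to glycerol.

5. Where glycerol is normal, look for independent evidence of a wall defect, such as altered composition, because a signaling defect is still possible.

Build the signature from normal-glycerol strains with that supporting evidence. Leave high-glycerol strains out of the reference set, and sequence them as a separate comparison group to see whether the signature tells the two kinds apart.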